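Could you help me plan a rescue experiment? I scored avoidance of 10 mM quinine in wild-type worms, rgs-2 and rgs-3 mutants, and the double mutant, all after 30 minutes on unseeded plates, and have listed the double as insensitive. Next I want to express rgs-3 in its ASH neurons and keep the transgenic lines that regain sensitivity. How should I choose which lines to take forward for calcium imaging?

Your "insensitive" label rests entirely on the 30-minute wait. Single mutants have typically switched from defective to hypersensitive by then, whereas the double needs about 45 to 60 minutes, so rescue might actually reduce sensitivity. Before choosing lines, test every strain, including transgenics, at 10, 30, 45 and 60 minutes off food. Use separate animals with buffer, 1 mM and 10 mM quinine, and subtract time-matched wild-type responses. These timings are provisional, so extend any rising curve. Keep lines whose whole curves approach those of rgs-2, the mutation left unrescued.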